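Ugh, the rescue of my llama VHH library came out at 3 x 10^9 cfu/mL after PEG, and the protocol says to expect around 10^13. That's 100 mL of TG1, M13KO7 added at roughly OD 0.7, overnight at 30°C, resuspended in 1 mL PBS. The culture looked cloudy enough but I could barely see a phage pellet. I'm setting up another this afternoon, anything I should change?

My best bet is poor helper infection. OD 0.7 is a little late, and too little helper or shaking during infection would make it worse. Cloudiness won't tell you much unless kanamycin was present. The other main suspects are glucose left in the overnight medium, which mostly hurts display, and losing phage at the PEG step.

This afternoon, grow in 2xTY with ampicillin and 2% glucose at 37°C to OD 0.4 to 0.5. Add helper at 10 to 20 per cell, about 5 x 10^11 pfu for 100 mL. Leave it for 30 minutes at 37°C without shaking, then shake gently for 30. Spin, resuspend in glucose-free medium with 100 µg/mL ampicillin and 50 µg/mL kanamycin, and shake hard overnight at 30°C in a 500 mL or larger baffled flask.

Just after infection, plate dilutions on ampicillin with and without kanamycin. Counts should be similar. If far fewer survive kanamycin, titer the helper and replace it if low.

Tomorrow, save some cleared supernatant, then add a quarter volume of 20% PEG 8000 with 2.5 M NaCl, ice for an hour and spin at 10,000 g for 20 minutes. Titer both on fresh log-phase TG1 alongside a known stock. Around 10^11 cfu/mL in the supernatant means production was fine and any shortfall is in precipitation. Start from the library glycerol stock, since the poor rescue may have skewed diversity.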